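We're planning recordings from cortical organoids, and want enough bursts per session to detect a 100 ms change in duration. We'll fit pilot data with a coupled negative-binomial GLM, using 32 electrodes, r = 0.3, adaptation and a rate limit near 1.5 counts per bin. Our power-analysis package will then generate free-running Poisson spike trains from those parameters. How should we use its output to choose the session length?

Your schedule will rest on the lifetimes of simulated events, and those events will be generated with different noise from that assumed in the fit. Wherever activity regenerates itself up to a limit, its lifetime can depend on the wait for a random dip deep enough to break the cycle. Make dips rarer and the wait grows.

Near your rate limit, the fit leaves about 58% of bins empty, while the package would leave 22%. I suspect its bursts would run long, and their spread could change too. Since that spread determines how many bursts you need, you could book the wrong session length however many simulations you ran.

In dissociated cortical culture models, the extra zeros probably end bursts. Poisson sampling with the same parameters gives frequent, protracted bursts, and it takes a Poisson refit to make them sparse. Organoids may differ, especially if adaptation alone stops their bursts, and there is no known correction factor.

Before scheduling, run the model both ways. For the fitted distribution, sample Poisson(gλ), drawing g from Gamma(shape 0.3, scale 1/0.3) independently per electrode and bin. Compare durations and intervals between samplers and with the pilot. Provided the negative-binomial runs match the pilot, use their duration variance to calculate the bursts needed, and their burst rate to convert that into minutes.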